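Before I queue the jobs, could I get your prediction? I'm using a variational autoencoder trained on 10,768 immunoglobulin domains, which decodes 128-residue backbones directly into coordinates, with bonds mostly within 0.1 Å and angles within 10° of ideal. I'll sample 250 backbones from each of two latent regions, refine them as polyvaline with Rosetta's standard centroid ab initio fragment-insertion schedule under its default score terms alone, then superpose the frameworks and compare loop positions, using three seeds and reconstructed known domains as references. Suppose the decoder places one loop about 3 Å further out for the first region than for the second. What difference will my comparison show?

What matters is whether the decoded coordinates survive your refinement. The standard centroid ab initio schedule is a folding search. Its first stage replaces backbone torsions throughout the chain with fragment torsions, and even one insertion can swing downstream residues by many ångströms. With default score terms alone, nothing rewards staying near the input. Your small bond and angle errors need only slight corrections, whereas these moves are far larger than the 3 Å signal.

Polyvaline offers no route back. It favors compact, strand-rich structures, but has none of the turn residues or hydrophobic patterning that specify an immunoglobulin fold. Both sets have the same sequence and energy function, so they will sample essentially the same ensemble. Extra seeds won't help, and your reconstructed references will lose their folds too.

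I predict no reproducible difference between the regions, with frameworks that superpose poorly and loop positions scattered well beyond 3 Å. That null would say nothing about the decoder. Measure the loop shift on the raw outputs first, then use gentle Cartesian minimization with bonded-geometry terms and coordinate restraints to each decoded backbone. Pilot it on the references, checking that they move less than about 1 Å. That comparison should retain most of the 3 Å difference.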